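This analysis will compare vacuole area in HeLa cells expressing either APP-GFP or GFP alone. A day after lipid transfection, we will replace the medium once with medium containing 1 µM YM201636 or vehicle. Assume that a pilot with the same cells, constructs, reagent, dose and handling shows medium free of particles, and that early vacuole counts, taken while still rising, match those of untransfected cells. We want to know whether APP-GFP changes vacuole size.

**Dosing assumption.** Drug delivery needs consideration whenever YM201636 follows a transfection, since informal observation indicates that it readily precipitates in the presence of transfection reagents. The normal precaution is to wash at least three times with complete medium and then look for precipitate. Vacuoles alone would offer little reassurance, as HeLa cells respond mildly to four hours at 100 nM, a tenth of our dose.

The pilot specified above, however, addresses this concern under our exact conditions. There is no precipitate, and the transfected cells keep pace with untransfected ones before the response levels off, which is when a substantial shortfall should show. Nor are three washes proven to outperform one medium change. We therefore have no reason to alter the handling.

**Comparison.** We will calculate mean vacuole area for each cell, average those values within each well, and compare constructs across independent transfections, reporting vehicle wells alongside. Dosing will proceed by a single medium change, and the analysis will use the nominal concentration of 1 µM.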